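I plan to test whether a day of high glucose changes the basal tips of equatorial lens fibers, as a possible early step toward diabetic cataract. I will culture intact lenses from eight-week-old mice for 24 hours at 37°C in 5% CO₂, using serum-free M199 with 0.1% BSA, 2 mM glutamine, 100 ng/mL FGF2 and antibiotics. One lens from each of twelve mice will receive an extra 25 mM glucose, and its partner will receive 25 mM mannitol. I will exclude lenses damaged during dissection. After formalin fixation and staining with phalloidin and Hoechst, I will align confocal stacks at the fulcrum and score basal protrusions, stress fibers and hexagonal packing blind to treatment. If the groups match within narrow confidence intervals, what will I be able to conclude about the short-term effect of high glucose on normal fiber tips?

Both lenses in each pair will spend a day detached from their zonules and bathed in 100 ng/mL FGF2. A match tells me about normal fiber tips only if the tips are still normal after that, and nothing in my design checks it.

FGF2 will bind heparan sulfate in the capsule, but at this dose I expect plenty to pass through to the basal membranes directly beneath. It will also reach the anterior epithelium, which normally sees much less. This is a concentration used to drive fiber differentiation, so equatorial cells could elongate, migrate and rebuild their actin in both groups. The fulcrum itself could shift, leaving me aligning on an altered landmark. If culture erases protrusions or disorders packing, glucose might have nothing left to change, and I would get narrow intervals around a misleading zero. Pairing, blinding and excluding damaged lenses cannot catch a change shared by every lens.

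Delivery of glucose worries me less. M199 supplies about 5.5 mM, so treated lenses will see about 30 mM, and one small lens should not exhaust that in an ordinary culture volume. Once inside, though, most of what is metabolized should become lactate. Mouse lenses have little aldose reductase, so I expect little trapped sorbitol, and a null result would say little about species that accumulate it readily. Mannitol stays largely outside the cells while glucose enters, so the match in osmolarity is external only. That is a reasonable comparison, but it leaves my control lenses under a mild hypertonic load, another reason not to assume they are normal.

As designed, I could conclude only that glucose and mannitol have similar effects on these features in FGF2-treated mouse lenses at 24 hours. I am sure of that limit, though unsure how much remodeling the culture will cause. Why use a differentiation dose at all, when I only want existing fibers to stay as they are for a day? Nothing in my question requires that much stimulation, and it risks holding the tips in a state that glucose cannot shift. Dropping FGF2 entirely is no safer an assumption, because equatorial fibers normally receive FGF from the eye and serum-free medium supplies none. The useful dose probably lies well below mine but above zero.

I will therefore lower the FGF2 before using the twelve mice. I will culture a few lenses in the mannitol medium at 0, 1, 5 and 25 ng/mL and compare them with partners fixed immediately after dissection, which also tests whether the tips tolerate the osmotic load and loss of zonular tension. The glucose comparison will use the lowest dose that preserves the fresh pattern of protrusions, stress fibers and packing at matched distances from the fulcrum. A match there would argue against a sizable one-day effect on normal mouse tips. A match at 100 ng/mL would be inconclusive.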